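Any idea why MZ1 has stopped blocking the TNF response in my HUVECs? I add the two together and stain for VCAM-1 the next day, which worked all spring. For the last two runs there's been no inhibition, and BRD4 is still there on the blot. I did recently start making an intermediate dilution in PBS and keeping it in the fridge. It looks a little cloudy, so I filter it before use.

You're almost certainly filtering out your MZ1. It is poorly soluble in PBS, especially cold, so the cloudiness is probably precipitated compound, and the membrane may bind some of what remains dissolved. That would explain both the surviving BRD4 and the lost inhibition.

Discard the PBS dilution. Keep a 10 mM stock in dry DMSO as single-use aliquots at −20 or −80 °C, and make intermediates in DMSO too. Just before use, dilute 1:1,000 into warm complete medium, mix immediately and don't filter. Match the 0.1% DMSO in your controls.

On the next run, include untreated cells, TNF alone and TNF with your spring dose of MZ1, adding 100 nM and 1 µM if you have room. Lyse a parallel well at four hours, when BRD4 should be largely gone. Adding MZ1 and TNF together worked before, so keep that schedule.

If BRD4 persists, check the DMSO stock for crystals and try a fresh vial. If fresh compound also fails, thaw earlier-passage HUVECs.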